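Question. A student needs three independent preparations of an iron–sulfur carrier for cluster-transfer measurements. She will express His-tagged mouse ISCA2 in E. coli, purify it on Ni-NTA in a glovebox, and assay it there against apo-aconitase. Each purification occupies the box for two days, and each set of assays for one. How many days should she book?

Model answer. The schedule commits every replicate to one protective condition. If a protein tolerates that condition badly, all the replicates can fail together. His-tagged mouse ISCA1, for instance, can precipitate during anaerobic purification yet remain soluble and loaded in air. The cause is unknown and laboratories' results are mixed, so what matters is the evidence for the particular protein.

Hers is ISCA2, which is known to purify well anaerobically. The atmosphere needed for her assay therefore suits her purification too, and she need not set aside time for a trial in air.

She should book nine days, as three blocks of three, each starting from a separate culture. In each block she purifies in the box, makes the routine checks of spectrum, iron and sulfide, and runs the transfer assays.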